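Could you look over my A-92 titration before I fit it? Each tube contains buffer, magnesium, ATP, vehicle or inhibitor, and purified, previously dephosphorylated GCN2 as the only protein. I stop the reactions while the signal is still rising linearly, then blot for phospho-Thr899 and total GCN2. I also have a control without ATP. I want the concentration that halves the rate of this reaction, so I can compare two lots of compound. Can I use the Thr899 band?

GCN2 is the only protein in your tubes, so autophosphorylation is the very reaction you want to measure. Thr899 can mislead when choosing a dose for cells, where it may persist after A-92 has blocked eIF2α phosphorylation. Your lot comparison involves no such inference, so use the band.

Normalize it to total GCN2, subtract the no-ATP value, express it relative to vehicle and fit each lot's IC50. Reports of the cellular mismatch are mixed, so check both phosphorylation sites yourself if you later move into cultures.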